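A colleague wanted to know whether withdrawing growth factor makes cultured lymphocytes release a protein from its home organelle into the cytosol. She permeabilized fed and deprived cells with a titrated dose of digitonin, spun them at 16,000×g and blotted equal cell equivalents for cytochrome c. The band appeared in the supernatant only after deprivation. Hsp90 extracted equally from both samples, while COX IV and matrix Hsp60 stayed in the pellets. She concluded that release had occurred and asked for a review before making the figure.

Her conclusion is sound. The question to ask of any such supernatant is whether the protein could have arrived there while still enclosed by a membrane. That is a real risk for cargo moving between the ER and Golgi. Small transport vesicles remain suspended at 16,000×g, and ER residents such as PDI and BiP can fail to reveal them. For that cargo, the band is only an upper bound on free protein extracted, and one needs clearance at 100,000×g, a vesicle marker such as ERGIC-53, and a test of protease or antibody access.

Her protein, however, is cytochrome c. It resides in the mitochondrial intermembrane space and does not travel in ER-to-Golgi vesicles. Mitochondria sediment at the speed she used, as her COX IV and Hsp60 blots confirm. The fed cells also show that her digitonin dose does not release cytochrome c by itself.

She can therefore proceed with the single spin. She should quantify unsaturated bands, calculate supernatant / (supernatant + pellet) for each condition, and make the figure from her usual biological replicates.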